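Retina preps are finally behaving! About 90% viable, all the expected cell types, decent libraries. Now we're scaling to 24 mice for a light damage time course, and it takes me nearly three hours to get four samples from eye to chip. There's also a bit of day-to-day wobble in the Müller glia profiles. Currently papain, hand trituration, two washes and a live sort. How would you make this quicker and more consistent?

I'd drop the live sort first. At 90% viability, assuming that's before sorting, it adds time and stress for little gain. The Müller glia wobble is probably handling, since they react quickly to dissociation, and that matters because the same genes respond to light damage.

For the next run, I'd do the following:

- Use single-use aliquots from one papain lot, activated for the same time each day, with DNase. Keep your working concentration and fix the digest time.
- Have a second person dissect if possible, hold retinas in cold medium, and digest all four together.
- Standardise trituration with the same operator, tip bore and stroke count, starting at about ten gentle strokes.
- Replace the two washes with one spin through ovomucoid and BSA, around 200 to 300 g for five minutes at 4°C. Resuspend in PBS with 0.04% BSA, strain, count and load.
- Thaw the chip reagents during the digest so that cells never wait.

Test this against your current method using the two eyes of the same mice, including a damaged animal, since dying photoreceptors will add debris. Compare cell proportions, rod transcripts in other cell types, and Fos, Jun and Egr1 in Müller glia. If ambient RNA rises, restore the second wash. If viability falls below about 80%, use magnetic dead cell removal on all samples. If the stress genes still vary, add actinomycin D at about 5 µg/ml during dissection and digestion.

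For 24 mice, stagger the light exposures so that each collection day contains a mix of time points and a control. Collect at the same time of day under the same lighting, because retinal expression is strongly circadian.

If that schedule is impractical, fix cells as you go and run them together with 10x Flex, which needs custom probes for transgenes. Nuclei from snap-frozen retinas make collection easiest and avoid digestion stress, at the cost of fewer transcripts per cell. Whichever you choose, use it for the whole series.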